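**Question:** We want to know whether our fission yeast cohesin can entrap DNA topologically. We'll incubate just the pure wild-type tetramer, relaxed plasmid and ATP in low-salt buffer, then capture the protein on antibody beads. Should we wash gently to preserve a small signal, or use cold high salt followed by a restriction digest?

**Best answer:** Either way, you're inferring a finished state from retention, and such signs overstate success if an unfinished state gives them too. Antiviral interfering influenza particles, for instance, can give normal counts yet suppress virus poorly, probably because many lack the segment that does the work.

Cohesin does have such an unfinished state. Before ATP hydrolysis, DNA can sit enclosed between the loader and Smc3, surviving cold salt and escaping when cut, exactly as loaded DNA does. Clearing it calls for an hour in high salt at 32°C. But the loader forms one wall of that enclosure, and your mixture contains none, so it cannot form.

Take your second option, since gentle washing leaves DNA that is merely stuck on. Wash cold, once with 750 mM NaCl and three times with 500 mM, then check that linearization releases the retained plasmid.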